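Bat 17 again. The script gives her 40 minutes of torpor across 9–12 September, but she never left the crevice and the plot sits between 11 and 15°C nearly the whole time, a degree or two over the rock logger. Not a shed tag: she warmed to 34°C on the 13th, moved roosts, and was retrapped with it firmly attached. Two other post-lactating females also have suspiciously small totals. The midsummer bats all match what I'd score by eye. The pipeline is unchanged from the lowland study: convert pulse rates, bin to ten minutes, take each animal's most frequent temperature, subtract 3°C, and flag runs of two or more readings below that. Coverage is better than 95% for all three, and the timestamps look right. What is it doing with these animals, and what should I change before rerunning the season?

The script is almost certainly treating torpor as her normal temperature. Taking the most frequent value only works when a bat spends most of her record warm, as your midsummer animals did. Bat 17's mode will be around 12–14°C, putting her cutoff near 9–11°C, so only the coldest dips count and four days of torpor become 40 minutes. The other two probably have the same problem, since post-lactating females often use long, deep torpor.

To confirm it, print every animal's mode and cutoff and draw the cutoff on her trace. If those three have modes in the teens, that settles it. If a mode is above 30°C, check instead whether the run counter drops bouts at midnight or at missing readings.

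Before rerunning, I'd make these changes:

- Replace the mode with each bat's 80th percentile of all valid readings, still subtracting 3°C. The median of the plateau 20–30 minutes before real departures also works if reliably warm, but heavy torpor users can read cold even as they leave.
- Check on each trace that the percentile falls among warm readings. It's an unvalidated rule of thumb that needs over a fifth of the record to be warm, which Bat 17's may not be.
- Where it fails, try a higher percentile or the plateaus of full arousals. If her 34°C is representative, her cutoff becomes 31°C. With no warm readings, fall back on the median cutoff for that species and flag the animal.
- Carry each baseline across nights when the bat stays in, because a reading at the usual emergence time would just give you another torpid value.
- Keep the ten-minute bins and two-reading rule, but let bouts cross midnight and bridge a single missing bin when both neighbours are torpid.
- Have the script warn you about any baseline below about 32°C and report daily minimum temperatures, which don't depend on the cutoff.

Rerun every animal under the new rule, since bats with a mix of warm and cold days could be undercounted less obviously. With a warm baseline, Bat 17 should come out at close to the full four days, about 96 hours less any arousals, while the midsummer totals should barely move. Check the lowland modes too, especially if you plan to compare the studies, as any heavy torpor users there would have been missed in the same way.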